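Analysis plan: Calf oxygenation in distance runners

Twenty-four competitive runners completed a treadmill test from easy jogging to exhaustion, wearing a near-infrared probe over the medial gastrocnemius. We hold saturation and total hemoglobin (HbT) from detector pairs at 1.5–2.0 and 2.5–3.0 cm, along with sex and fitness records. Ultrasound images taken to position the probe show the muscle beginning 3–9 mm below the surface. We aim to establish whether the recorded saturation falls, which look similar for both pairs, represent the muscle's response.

Muscle depths of up to 9 mm put fat within both sampled volumes. Slope-based spectroscopy cancels thin absorbers such as pigment, but fat desaturates less than muscle and can blunt both pairs alike. We will therefore measure adipose thickness from each image and fit, per pair, jogging-to-exhaustion fall = a + b × thickness, with confidence intervals. We will also compute 100 × (HbT_long − HbT_short)/HbT_short, where positive values suggest layering. If b is negative after considering sex and fitness, we will call the falls probably attenuated. A flat slope in this small sample will remain inconclusive.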